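When you choose a deletion mutant as a receptor-negative control, deleting the gene that supplies a sugar precursor need not mimic deleting the transferase that attaches the sugar. This happens with colicin N, which binds the lipopolysaccharide (LPS) core of E. coli K-12. In potassium efflux assays, the UDP-glucose supply mutant ΔgalU responds almost like wild type, whereas the core glucose transferase mutant ΔwaaG and the heptose transferase mutant ΔwaaF do not respond. Treating ΔgalU as receptor-free would give you a failed control, or the mistaken conclusion that the toxin does not need that part of the core.

Colicin N does not bind specifically to LPS truncated before the first glucose, which is probably why these transferase mutants do not respond. One possible explanation for the ΔgalU response is that the mutant is leaky and keeps enough glucose-bearing LPS. Alternatively, ΔwaaG may lose more than glucose, such as core phosphates or the porin OmpF.

By growth, both ΔgalU and ΔwaaG are partly sensitive, although they lie at opposite extremes by efflux. Treated ΔwaaG cultures even appear dead for about three hours before recovering. The readout itself is a possible reason for the disagreement, but not an established one, since duration, medium and perhaps dose also differ. Running both assays side by side under matched conditions will settle it.

For colicin N efflux, use ΔwaaF or ΔwaaG instead of ΔgalU as the negative control. With 100 molecules per cell, followed for seven minutes at 37°C, expect no toxin-induced efflux from either. Prefer ΔwaaF, which is also resistant by growth. Not every transferase deletion works, as the branch heptose mutant ΔwaaQ still responds partly.

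To validate a control, run the parent, supply mutant and matching transferase mutant together, with and without toxin, in your own readout at your intended dose and duration. If the parent responds and both mutants match untreated cells, either will serve. If both mutants respond, neither will. If the supply mutant responds and the transferase mutant does not, drop the supply mutant as a control and run an LPS gel before calling the sugar dispensable. Bands matching the parent's full core support leakiness, while their absence does not exclude it.

Don't assume that this pattern carries over to other supply genes, toxins or strains, and check first at higher doses or in longer runs, especially with ΔwaaG. A growth assay is still the right test of whether cells grow after exposure.

Start with a transferase deletion that removes the binding site, and accept it as your negative control only once it matches untreated cells in the assay you will actually use.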